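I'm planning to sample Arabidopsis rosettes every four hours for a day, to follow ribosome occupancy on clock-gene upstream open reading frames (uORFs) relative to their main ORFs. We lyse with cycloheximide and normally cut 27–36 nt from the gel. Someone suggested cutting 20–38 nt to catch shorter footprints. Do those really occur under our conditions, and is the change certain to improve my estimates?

Yes, Arabidopsis ribosomes leave footprints of about 21–25 nt even with cycloheximide. And yes, the wider cut recovers them, whereas yours throws them away. Whether it gives more accurate occupancy has not been established. Short footprints can be enriched over roughly the first 25 codons, so losing them probably makes short uORFs look underoccupied, but the difference could be slight.

Labs also disagree on their abundance. Usually they are a small fraction, yet they can rival the long ones, so run a pilot.

Make three 20–38 nt replicates at both dawn and dusk. Plot both read ends around stop codons to define the classes, which should be periodic and share 5′ ends, with 3′ ends roughly 7–12 nt apart. Apply one frame filter to both classes and both ORFs, retaining start and stop codons. Then calculate each uORF-to-main-ORF ratio from raw counts, with and without restricting reads to 27–36 nt.

If that restriction repeatedly changes your reading of dawn versus dusk, cut the whole series wide and show short, long and combined results. If it hardly matters, run the series with one stated window.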